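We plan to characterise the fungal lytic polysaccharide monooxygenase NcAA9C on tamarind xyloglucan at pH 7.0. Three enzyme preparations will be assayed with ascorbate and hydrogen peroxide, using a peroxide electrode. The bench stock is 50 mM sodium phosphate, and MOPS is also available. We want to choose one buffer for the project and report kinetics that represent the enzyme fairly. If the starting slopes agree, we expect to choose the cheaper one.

Each trace arises from copper reduction, repeated peroxide-driven cleavages by the reduced enzyme, and gradual enzyme loss. Its starting slope mainly reflects the cleavages. In phosphate, NcAA9C is reduced about tenfold more slowly than in MOPS and inactivates sooner, yet its initial rate on abundant substrate is unchanged. Agreement between slopes will therefore not decide the buffer.

We will analyse three outcomes separately, in each 50 mM buffer at pH 7.0.

1. Reduction will be measured by anaerobic stopped-flow fluorescence with 10–200 µM ascorbate. The slope of the observed rate constant against ascorbate concentration gives the second-order constant.
2. Initial rate will come from electrode traces with 0.1 M KCl, 50 nM enzyme, 4 g/L xyloglucan, 100 µM H2O2 and 100 µM ascorbate.
3. Lifetime will be judged from those traces recorded in full. Any early plateau will receive fresh enzyme, and renewed consumption will be scored as inactivation rather than reagent depletion.

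The project will use MOPS, and the phosphate measurements will be reported separately as a buffer effect.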